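A bovine light-chain species of about 50 kDa can hide inside the size-exclusion peak of a 55 kDa antibody fragment purified from plasma. The peak looks symmetrical, so purity is overestimated. A high-resolution gel of each fraction is needed to reveal the passenger.

In magnetic resonance spectra of mouse lumbar spinal cord, the peak conventionally labelled myo-inositol probably comes mostly from glycine, which resonates at almost the same position. A rise can be attributed to the wrong metabolite unless myo-inositol's other resonances are checked.

Both measurements give everything within one window a single name.

**Exercise**

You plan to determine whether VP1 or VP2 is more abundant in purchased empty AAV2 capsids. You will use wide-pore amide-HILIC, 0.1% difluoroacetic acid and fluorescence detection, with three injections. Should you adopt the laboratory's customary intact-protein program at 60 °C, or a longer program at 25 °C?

**Solution**

The window here is the stretch of chromatogram labelled VP2. Any VP1 arriving within it takes that name, as light chain is counted as product, or glycine as myo-inositol. Because you want a ratio of the two, the mistake counts twice, shrinking the numerator and enlarging the denominator.

The analogies cannot tell you which temperature is better. That is a property of this separation: heating weakens retention and merges VP1 with VP2. Unlike the two resonances, these peaks can readily be moved apart.

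Choose 25 °C. At 60 °C, overlap can roughly halve VP1:VP2 and put the wrong protein ahead. Three peaks remain visible, and your injections will agree because each repeats the same error. Use a shallow gradient, allow for later elution, and look for nearly baseline separation. Cross-check the ranking by intact mass spectrometry. If overlap persists and you have no independent check, report VP1 and VP2 together.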